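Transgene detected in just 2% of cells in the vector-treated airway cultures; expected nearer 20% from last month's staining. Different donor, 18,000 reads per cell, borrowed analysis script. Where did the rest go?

My best bet is that most of the missing cells are there but aren't being counted. At 18,000 reads per cell, a modestly expressed transcript often drops out even when its protein stains well. I'd check the script first, though, because that's free.

- The reference or script may be discarding reads. The annotation needs to cover the transcript's real 3' end, including any WPRE or LTR sequence, since that's where 3' libraries read. Extend it if necessary, and call positives from raw counts, removing inherited thresholds.
- Dropout is likely if most positives have just one UMI and detection rises with total UMIs per cell. Sequence towards 50,000 reads per cell if saturation is low, or enrich the transgene from leftover cDNA by targeted PCR.
- This donor may really have transduced less well, which is common in airway cultures. Staining a spare insert at the same time point will tell you.
- Positive cells may have been lost in dissociation or filtering. Ciliated cells are fragile, so compare cell type proportions with your staining and try relaxing the mitochondrial cutoff.

Start by viewing the vector alignments and counting positives before filtering, using mock for background. If those look sound, stain this donor. Next time, run flow on some of the suspension you load, so protein and RNA are measured on the same population.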